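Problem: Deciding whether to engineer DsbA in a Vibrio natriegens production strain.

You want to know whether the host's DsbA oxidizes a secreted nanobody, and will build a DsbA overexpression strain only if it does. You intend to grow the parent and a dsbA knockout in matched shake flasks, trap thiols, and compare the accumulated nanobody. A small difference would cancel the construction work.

Action: Test with limited oxygen before cancelling. In E. coli, some real DsbA substrates remain substantially oxidized in aerated knockouts, however well the flasks match, and lose much of that oxidation when oxygen is scarce. V. natriegens may or may not behave alike.

Grow duplicates of both strains in completely full 15 mL screw-cap tubes and in flasks. Harvest into ice-cold trichloroacetic acid (10% w/v final), alkylate identically, and compare the strains' gel shifts within each condition. If the tubes enlarge the gap while the parent's nanobody stays oxidized, count it as a substrate and keep the project open.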